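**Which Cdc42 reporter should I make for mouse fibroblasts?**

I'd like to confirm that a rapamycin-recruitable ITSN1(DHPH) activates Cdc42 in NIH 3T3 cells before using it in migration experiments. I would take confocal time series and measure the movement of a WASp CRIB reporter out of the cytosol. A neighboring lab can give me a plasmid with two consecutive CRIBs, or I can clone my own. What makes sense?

A relocation reporter can only show activation if some of it is waiting in the cytosol. In HeLa cells with a recruitable Cdc42 activator, consecutive WASp CRIBs are membrane-bound before stimulation, although that isn't established for fibroblasts.

I would clone one WASp CRIB onto dimericTomato. In HeLa, this lessens the resting binding and gives around twice the single domain's response. Treat your cells with 100 nM rapamycin for about five minutes, and take 100 × (1 − after/before) from background-corrected cytosolic values. Include a membrane marker so you can omit cells that spread or retract.

If you want to try the borrowed plasmid too, look at resting cells with and without the activator construct. A rim seen only with the activator suggests real Cdc42 activity. If it is there in both, disable Cdc42 binding in both domains by mutation. Should the rim remain, binding is off-target and you should drop the tandem. If there was no rim, or it traces to GTPase binding, keep the tandem as long as it responds well to activating Cdc42 and not to activating Rac.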